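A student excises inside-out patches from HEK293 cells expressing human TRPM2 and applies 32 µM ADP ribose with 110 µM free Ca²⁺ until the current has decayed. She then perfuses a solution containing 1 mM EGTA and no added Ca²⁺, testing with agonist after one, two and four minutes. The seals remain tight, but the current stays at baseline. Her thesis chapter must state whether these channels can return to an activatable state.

The usual approach treats an EGTA wash as Ca²⁺-free, but it leaves about 1 nM, which can make inactivation look permanent. Because Ca²⁺ favors inactivation, the inactivated state must bind it more tightly than the active channel does. Recovery proceeds at roughly k₀/(1 + [Ca²⁺]/K), where k₀ is the rate without Ca²⁺ and K is the inactivated state's apparent dissociation constant. For human TRPM2, K appears to lie well below 1 nM.

The student should wash with 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES at pH 7.1, which gives low picomolar Ca²⁺. She must exclude Mg²⁺, which occupies CDTA, and ADP ribose, which stabilizes the trapped state. All baths should contain 10 µM dioctanoyl-PIP₂ and 200 µM AMP. A few agonist pulses of 1–2 s, plotted against cumulative wash time, will give a time constant and plateau. She should expect only partial recovery.

The human evidence is qualitative, and CDTA might also strip structural metals. Equal EGTA and CDTA washes on one patch will test whether the chelator makes the difference.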